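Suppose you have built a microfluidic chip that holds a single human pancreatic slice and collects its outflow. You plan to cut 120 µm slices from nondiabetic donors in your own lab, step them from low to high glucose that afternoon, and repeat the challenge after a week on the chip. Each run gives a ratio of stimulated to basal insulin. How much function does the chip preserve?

Move that first challenge to tomorrow. In conventional perifusion, human slices have a lower stimulation index on cutting day than after 24 hours in culture, and you should expect the same on a chip. Divide your final index by that low starting value, and your device gets undeserved credit. Cutting may briefly stress the cells, or leaked insulin may inflate basal release, but the cause is unsettled. Either way, culture the slices for 24 hours before taking each donor's baseline, and show absolute basal and stimulated insulin beside every ratio.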